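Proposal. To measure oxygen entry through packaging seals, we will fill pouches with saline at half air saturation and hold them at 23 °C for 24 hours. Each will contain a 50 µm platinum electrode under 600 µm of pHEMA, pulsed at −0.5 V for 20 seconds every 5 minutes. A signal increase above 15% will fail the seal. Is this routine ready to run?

Review. Fouling would be most readers' objection, but plain saline has no protein to deposit. What troubles me is how often the detector is exercised while its calibration is assumed fixed. Small aftereffects of measuring can pile up until they pass for a change in the sample.

Your 288 pulses would add nearly 30%, at an estimated 0.1% each. A perfect seal could therefore fail.

Please revise the schedule. Frequent pulsing raises the current magnitude of these coated electrodes, for reasons not yet established, and allowing oxygen time to return is no guarantee against it. Limit the count by reading hourly, which should add only about 3%. Confirm that over a full day with at least three sensors at constant oxygen, and compare air-saturated readings before and after each test. Don't keep the fast schedule and subtract a common blank, because heavily pulsed sensors drift by different amounts.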